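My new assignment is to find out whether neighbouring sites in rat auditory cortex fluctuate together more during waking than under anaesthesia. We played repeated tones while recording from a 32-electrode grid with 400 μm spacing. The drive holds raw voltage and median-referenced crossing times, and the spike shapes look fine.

Fine shapes won't protect me. Background that survives median subtraction can trip several electrodes at once and inflate count correlations, perhaps differently in each state. I will therefore ZCA-whiten the high-passed, referenced voltages across channels, flag events above 3σ, and estimate the covariance again from the unwhitened traces with those events omitted. That background covariance gives my final whitening matrix, which I apply to the whole recording before thresholding near −6σ. The benefit in rats is uncertain, so I will check whether coincidences within ±0.5 ms approach chance and compare correlations at matched rates.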